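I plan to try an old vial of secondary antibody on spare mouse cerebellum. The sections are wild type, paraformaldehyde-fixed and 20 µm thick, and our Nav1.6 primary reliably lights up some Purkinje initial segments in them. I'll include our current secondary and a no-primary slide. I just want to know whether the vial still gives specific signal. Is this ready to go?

Best answer. Binding in crosslinked tissue does raise the question of hidden sites, which make abundant targets seem rare. Cells that recognise chitin chain ends can even miss chitin beads, probably because too few ends are exposed. With Nav1.6, paraformaldehyde probably hides some channel, so a mutant deficit needs restaining with glyoxal and a better antibody before anyone believes it.

That error requires you to interpret the blank segments, though, and you are only asking whether the stainable ones light up. Some channel may well be masked, but you already know that enough is accessible. Use your spare sections and normal protocol. Clear initial segments that are absent from the no-primary slide will tell you the vial works.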